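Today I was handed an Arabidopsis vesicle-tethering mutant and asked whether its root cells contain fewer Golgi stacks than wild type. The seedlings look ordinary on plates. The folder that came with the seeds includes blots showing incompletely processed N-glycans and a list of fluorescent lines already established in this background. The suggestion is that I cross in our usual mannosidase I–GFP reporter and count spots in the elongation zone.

A spot appears only when a stack retains enough reporter to detect, and Golgi enzymes are retained by continual recycling. This mutant may recycle them poorly, so I could score dim stacks as absent even in healthy seedlings. I will search the established lines for a Golgi protein unconnected to glycan processing or the affected tether, since the mutant already tolerates those fusions. Before counting, I will confirm overlap with mannosidase in wild type and compare total and punctate signal between genotypes. I am extrapolating from yeast, so those checks matter.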